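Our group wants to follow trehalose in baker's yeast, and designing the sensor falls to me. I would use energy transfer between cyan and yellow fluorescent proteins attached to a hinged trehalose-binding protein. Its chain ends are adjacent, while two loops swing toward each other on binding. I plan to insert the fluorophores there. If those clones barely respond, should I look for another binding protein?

Rejecting the protein on loop clones alone could discard a good sensor, since energy transfer depends on orientation too. In ADP-binding ParM, fusion to the adjacent ends gives a modest working sensor and more bacterial screening candidates than insertion into its closing loops. Whether mine follows suit is an open question. I will screen equal numbers of end fusions and insertions with matching fluorophores, using desalted lysates with and without trehalose at fixed pH. After confirming hits as purified proteins beside a nonbinding mutant, I will develop whichever design responds better.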